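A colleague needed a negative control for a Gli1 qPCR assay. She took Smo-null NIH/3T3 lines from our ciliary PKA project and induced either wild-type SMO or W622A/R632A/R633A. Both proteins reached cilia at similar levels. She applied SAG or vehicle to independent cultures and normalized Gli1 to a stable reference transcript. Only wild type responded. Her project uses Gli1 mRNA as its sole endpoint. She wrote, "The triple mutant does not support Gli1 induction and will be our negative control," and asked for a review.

Her choice is sound, and the sentence can stay as written. This mutant causes trouble when its failure to activate transcription is used to predict high ciliary phospho-VASP. It can still suppress that PKA reporter, so an imaging experiment would need the two outcomes measured separately, with A635S as the control for weaker suppression.

Here, Gli1 mRNA is the only endpoint. She measured it directly and drew no inference about PKA. The wild-type response shows that the agonist and the assay worked, while the similar ciliary levels argue against a simple failure of expression or trafficking. Adding reporter staining or an A635S line would not change her decision.

She should continue with the standard calculation, subtracting the reference Ct from the Gli1 Ct and comparing SAG with vehicle within each line across biological replicates. Reports on these mutants are not uniform between labs, so she should keep wild-type and vehicle samples in later runs to check that the control continues to behave as expected.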